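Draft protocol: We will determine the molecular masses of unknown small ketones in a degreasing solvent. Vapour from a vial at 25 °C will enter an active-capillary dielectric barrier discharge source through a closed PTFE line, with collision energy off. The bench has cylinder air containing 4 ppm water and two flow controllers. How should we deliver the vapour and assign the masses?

Comments: Your assignments assume that an energetic step makes a single, known modification. Such steps can make others, whose products then pass for the expected species. Crystallographers meet this when a kinase, added to phosphorylate a peptide, probably modifies its linker too, and the linker is mistaken for the bound peptide.

Here, fragments would pass for protonated molecules, giving masses that are too low and too many ingredients. With this air used directly, ionisation remains mainly proton transfer, rather than NO⁺ attachment, but from m/z 29, probably N₂H⁺. Small ketones fragment almost completely, and scans look collision-induced. Proceed as follows.

1. Bubble about three quarters of the inlet flow through pure water, upstream of the vial.
2. Hold that flow constant for at least eight minutes.
3. Scan a blank from m/z 10, looking for water clusters at 37 and 55.
4. Introduce the sample, pair protonated molecules with any hydrates 18 units higher, and subtract one from each protonated mass.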